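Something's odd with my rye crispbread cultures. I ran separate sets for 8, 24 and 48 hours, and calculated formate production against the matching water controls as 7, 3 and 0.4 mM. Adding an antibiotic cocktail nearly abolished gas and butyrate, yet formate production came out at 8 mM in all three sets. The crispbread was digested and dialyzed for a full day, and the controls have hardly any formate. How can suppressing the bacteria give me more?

Most likely about 8 mM formate came in with the crispbread digest. Acids can survive even a full day of dialysis, and subtracting a water control counts them as production. Untreated cultures then use the formate up, hence 7, 3 and 0.4 mM, while with antibiotics it simply stays there.

Assay leftover uninoculated digest first. Multiply its formate by its volume fraction in the culture, and see whether that accounts for the 8 mM.

An early burst from surviving or nongrowing cells is also possible, so rerun with samples at 0, 2, 4, 8 and 24 hours to separate these possibilities:

- If formate is present at time zero in both sets, the digest is the likely source, though another compound could coelute. Subtract each vessel's starting value, then the control's change. Starting 8 mM above the control would make your 48 hour result a net loss of 7.6 mM.
- If it starts near zero, rises and plateaus only with antibiotics, it's being made and left unused. Report it as net accumulation.
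- If it's present at time zero only with antibiotics, suspect the cocktail or its solvent, especially if your water controls lacked it. Inject the cocktail alone and include it in the matching blanks.

Until you have baselines, report your values as endpoint concentrations, since production can't be separated from carryover.

To test consumption directly, add 5 mM sodium formate to inoculated medium with and without antibiotics. It should disappear only without them. If the results stay ambiguous, check the peak with an enzymatic formate assay, and use uninoculated digest as your inactive control, since antibiotics rarely stop all metabolism.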